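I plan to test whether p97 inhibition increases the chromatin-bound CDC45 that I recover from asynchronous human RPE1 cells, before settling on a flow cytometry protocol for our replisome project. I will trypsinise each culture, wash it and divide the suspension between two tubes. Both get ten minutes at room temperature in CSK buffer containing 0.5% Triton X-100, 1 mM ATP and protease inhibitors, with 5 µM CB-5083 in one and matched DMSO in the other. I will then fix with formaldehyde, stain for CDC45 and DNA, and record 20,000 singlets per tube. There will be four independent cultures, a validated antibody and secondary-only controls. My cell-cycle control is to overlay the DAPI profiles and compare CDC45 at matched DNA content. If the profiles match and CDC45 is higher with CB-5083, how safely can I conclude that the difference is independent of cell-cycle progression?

The cells first meet CB-5083 in 0.5% Triton, after I have divided a single suspension. Both tubes therefore start with the same mixture of cell-cycle stages and the same history of trypsinisation and washing. The detergent should permeabilise them almost at once, letting nucleotides and soluble replication factors escape into the buffer. ATP alone cannot sustain DNA synthesis or carry a cell into S phase, and ten minutes at room temperature would allow very little progression even in intact cells.

Had I treated growing cultures for hours, matching DAPI profiles would be weaker reassurance, since cells on either side of S-phase entry or completion can have nearly identical DNA content and very different CDC45. Here there is no living treatment period in which the drug could shift those populations. The remaining route to different populations is selective loss of nuclei during extraction and spinning. I have no particular reason to expect that from CB-5083, and matching profiles, together with comparison at matched DNA content, would make it an unlikely explanation.

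What can still happen in the tubes is biochemistry. Any p97 remaining on chromatin has ATP available and might continue to unload already ubiquitylated CMG helicases, which the inhibitor would prevent. I am unsure how much of that activity survives extraction, because p97 and its cofactors will also be washing out, so the effect could be small or absent. But that bears on whether I see an increase, and gives no cell-cycle explanation for one. Solvent, buffer and incubation time are matched, and the four cultures give me four paired comparisons against ordinary staining variation.

If CDC45 is consistently higher, I can be very confident that cell-cycle progression did not cause it. I will go ahead as planned, with no further cell-cycle control, and describe the result as greater retention of chromatin-bound CDC45 when CB-5083 is present during extraction.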